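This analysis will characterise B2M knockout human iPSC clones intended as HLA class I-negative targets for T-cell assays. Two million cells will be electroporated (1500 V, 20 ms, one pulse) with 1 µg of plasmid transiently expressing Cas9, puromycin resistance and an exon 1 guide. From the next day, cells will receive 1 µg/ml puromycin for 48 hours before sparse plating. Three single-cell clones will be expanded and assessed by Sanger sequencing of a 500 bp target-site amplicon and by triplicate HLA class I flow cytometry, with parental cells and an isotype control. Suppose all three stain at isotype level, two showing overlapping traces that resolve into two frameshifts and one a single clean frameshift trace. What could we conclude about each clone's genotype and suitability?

HLA class I heavy chains need B2M to reach the cell surface, so isotype-level staining shows loss of B2M function, however it arose. Sanger sequencing reports only alleles that retain both primer sites and amplify. Cas9 repair sometimes removes kilobases or more, and with a 500 bp amplicon, a deletion extending a few hundred bases from the cut is enough to make an allele invisible. Such an allele would also give negative staining, so flow cytometry cannot reveal it.

The two clones with overlapping traces each show two distinct alleles. Assuming they are clonal and diploid at this locus, both copies are accounted for, and they can be recorded as compound heterozygous frameshift knockouts. A large deletion from the cut site is not a realistic explanation for either.

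The clone with one clean trace is ambiguous. It could carry the same frameshift on both chromosomes, which is plausible because a given guide favours particular repair products. It could instead carry one frameshift opposite a large deletion, insertion or rearrangement, or have undergone copy-neutral loss of heterozygosity. These outcomes are common enough that it cannot be called homozygous from this trace. A long deletion could also remove neighbouring genes such as PATL2 or TRIM69, with effects that would be wrongly attributed to B2M loss.

If that clone is needed, we will measure copy number at the amplicon by droplet digital PCR against parental DNA. Long-range PCR and flanking heterozygous SNPs, or a SNP array, will then define any loss and detect copy-neutral changes.

All three clones will be reported as surface HLA class I-negative. The two compound heterozygotes will go forward as T-cell targets after routine karyotype and pluripotency checks. The third will be recorded as having one detected frameshift sequence with its second allele unresolved, and held in reserve.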